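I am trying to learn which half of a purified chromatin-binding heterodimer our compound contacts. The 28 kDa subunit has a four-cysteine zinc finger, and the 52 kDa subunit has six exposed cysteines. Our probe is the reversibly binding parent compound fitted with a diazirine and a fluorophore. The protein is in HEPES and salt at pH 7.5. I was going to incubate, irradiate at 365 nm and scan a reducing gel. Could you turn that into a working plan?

Run a competition sample with excess parent compound beside your labelling reaction. Photoprobes also mark proteins they merely bump into, so the informative band is the one that fades when the binding pocket is occupied.

Your order of operations is fine. Exposed cysteines cause trouble when a probe is attached by a disulfide, as rabeprazole-type probes are at zinc sites. Thiols can then pull the label off or hand it to a partner, which is why those reactions are kept short with N-ethylmaleimide present throughout. Your diazirine attaches through a light-generated intermediate and makes no disulfide. There is no such exchange to prevent, and alkylating the protein first could disturb binding.

1. Thaw the dimer on ice and dilute it to about 1 µM in your buffer. Leave out chelators to preserve the zinc finger.
2. Prepare four tubes for the full reaction, competition, no irradiation and no probe. Match the solvent content in all of them.
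3. Give the competition tube parent compound at 20 to 50 times the probe concentration, if solubility allows, and wait 15 minutes.
4. Add probe to the first three tubes at around its dissociation constant, or start at 1 µM if that is unknown. Incubate for 20 minutes in the dark.
5. Irradiate all but the dark control on ice at 365 nm. Start with five minutes and adjust for your lamp.
6. Add ordinary reducing sample buffer and separate the subunits by SDS-PAGE.
7. Scan for fluorescence, then stain for total protein to check band positions and loading.

Assign the contact to the subunit whose signal requires light and drops with competitor. If both behave that way, the probe may sit near their interface, and mapping the crosslinked peptides by mass spectrometry would be the next step.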